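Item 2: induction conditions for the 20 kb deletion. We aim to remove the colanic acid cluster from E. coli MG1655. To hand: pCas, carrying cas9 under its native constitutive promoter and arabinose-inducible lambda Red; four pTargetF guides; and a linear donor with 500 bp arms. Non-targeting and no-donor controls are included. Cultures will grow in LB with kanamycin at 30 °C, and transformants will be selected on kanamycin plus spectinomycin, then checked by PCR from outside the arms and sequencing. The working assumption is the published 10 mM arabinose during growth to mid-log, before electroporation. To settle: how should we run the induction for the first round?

MG1655 can catabolise arabinose, so the inducer will be consumed to some extent as the culture grows. That suggests a way to lose the round despite well-behaved controls: Cas9 cuts efficiently, but there is too little Red to rescue cells with the donor. However, 10 mM is about 1.5 grams per litre, and a culture growing only to mid-log on the other nutrients in LB is unlikely to exhaust it. There is also no added glucose to repress the promoter. Neither concern justifies a higher dose or a second addition.

Timing matters because Cas9 is already present when the guide plasmid arrives. Red must be available at electroporation, and induction during growth achieves that. Constitutive Cas9 has no guide against the cluster before then, so it cannot cut the locus prematurely. Prolonged Red expression can slow growth and raise mutation rates, but a few hours in one culture is a modest exposure, and shortening it risks less recombination for little gain.

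The size of the deletion may reduce the yield, though 500 bp arms give ample homology, the cluster is dispensable in LB, and only one correct clone is needed. Four guides make it unlikely that poor cutting at one site will stop the work. The non-targeting and no-donor controls will distinguish poor transformation from poor killing, while outside-arm PCR and sequencing will separate true deletions from escapers. An induction titration would take about as long as attempting the deletion itself.

Run the first round as proposed. Add 10 mM arabinose when diluting the overnight culture into LB with kanamycin, grow at 30 °C to an OD600 of about 0.5 to 0.6, then chill, wash and electroporate.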